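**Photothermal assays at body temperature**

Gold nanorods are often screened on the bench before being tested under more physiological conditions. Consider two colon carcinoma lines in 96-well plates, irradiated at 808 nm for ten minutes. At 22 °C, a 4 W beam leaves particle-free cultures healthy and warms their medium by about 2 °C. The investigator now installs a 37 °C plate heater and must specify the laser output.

Most people would add two degrees to 37, calculate a trivial thermal dose, and retain 4 W. Substantial laser-only loss should be expected instead. Prewarmed cells may tolerate only a third to a fifth of their bench power, possibly because the monolayer becomes hotter than the bulk reading shows. Evidence for this factor is narrow, so each apparatus requires its own titration.

Begin at one tenth of the former output. Irradiate both lines without particles at 0, 0.4, 0.8, 1.2, 1.6 and 2 W, with the final heater, plate, volume and duration. One day later, calculate viability as (irradiated signal − blank)/(unirradiated signal − blank), using a metabolic assay and controls warmed for the same time. Verify it with cell counts and a death stain.

Work below the first decline in the more sensitive line, requiring 90% viability over three experiments. Then load a separately established nontoxic nanorod dose, wash, and confirm against untreated wells that light and particles cause loss only together. Record irradiance and initial temperature.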